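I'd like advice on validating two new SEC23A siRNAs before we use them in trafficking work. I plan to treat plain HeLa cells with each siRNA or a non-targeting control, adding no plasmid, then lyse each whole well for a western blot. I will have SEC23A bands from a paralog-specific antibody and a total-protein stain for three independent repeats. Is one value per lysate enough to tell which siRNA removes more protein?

Yes. Averaging becomes a problem when you measure transport of variably expressed VSVG, because SEC23A knockdown affects bright cells more and the modest majority masks their defect. Your cells carry no cargo reporter, so there is no spread of reporter expression to hide anything, and you are asking about overall protein loss.

Keep the blot in its linear range, subtract background, and divide each SEC23A band by its lane's total protein. Express that relative to the control from the same repeat. Choose the siRNA that consistently leaves less SEC23A.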